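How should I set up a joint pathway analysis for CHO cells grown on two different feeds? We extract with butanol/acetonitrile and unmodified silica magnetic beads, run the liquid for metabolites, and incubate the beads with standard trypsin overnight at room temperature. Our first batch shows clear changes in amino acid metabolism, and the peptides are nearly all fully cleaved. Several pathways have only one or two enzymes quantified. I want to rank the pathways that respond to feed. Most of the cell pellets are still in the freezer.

Switch your digestion before you thaw those pellets, because a pathway ranking depends on which enzymes you can measure. On protein aggregated onto silica by that solvent, your present conditions probably yield only three quarters to four fifths of the proteins available with rapid trypsin at 60 °C. That could be thinning your pathways, and statistics cannot restore the missing measurements.

Your well-cleaved peptides do not rule this out. They represent only what was released, and a digest can excel on that score while identifying fewer proteins.

I would do the following.

1. Extract spare cells in 420 µL of cold 3:1 n-butanol:acetonitrile, adding 80 µL of aqueous beads at ten times the protein mass. Sonicate cold for five minutes, chill on ice for five, and remove the metabolite extract on a magnet.
2. For each 100 µg of protein, add 100 µL of rapid digestion buffer containing 5 mM TCEP and 20 mM chloroacetamide.
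3. Add heat-stable rapid trypsin at 1:10 enzyme:protein and mix at 1,000 rpm for 40 minutes at 60 °C. A cheaper option that comes close is 1:25 for an hour. Your current enzyme may not withstand that temperature.
4. Collect the liquid, acidify it with 50 µL of 2.5% trifluoroacetic acid, and desalt.
5. Compare about four such preparations with four of your current ones at matched input, since the benefit has not been widely confirmed. Judge them on proteins, peptides, sequence coverage and reproducibility.
6. Process both feeds with the better protocol. Keep the first batch separate if the protocol changes, or preparation differences could look like biology.
7. Test for feed effects, map the enzymes and metabolites to pathways, and run enrichment using only the molecules you quantified as the background.

Report the number of measured enzymes beside each pathway, and do not treat an undetected enzyme as absent from the cells.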